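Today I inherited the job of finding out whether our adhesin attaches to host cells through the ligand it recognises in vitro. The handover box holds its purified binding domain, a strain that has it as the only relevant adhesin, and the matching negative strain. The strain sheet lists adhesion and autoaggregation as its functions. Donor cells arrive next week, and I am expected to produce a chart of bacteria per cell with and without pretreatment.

The word autoaggregation changes my plan. If the domain sticks to its full-length counterpart, coating cells with it might just exchange host attachment sites for artificial ones. I would see equal bars and wrongly dismiss the ligand. I can't count on omitting zinc to save me.

So my priority is to obtain another adhesin's domain that recognises this ligand. I'll run ours beside it, with buffer and a nonbinding relative. Each protein goes on at 6 µM for 40 minutes at room temperature, followed by a wash and an hour with bacteria at 37 °C.

I need at least three donors, each split across treatments, and ten coded cells per condition. My chart gets two panels, one for 100 × treated mean / buffer mean and one for the clumped fraction.

Specific inhibition by the borrowed domain would point to shared ligands. Flat counts with fresh clumps would suggest bridging, whereas without clumps I'd check activity and titrate. Evidence for bridging is slim, so I'll also compare both strains' capture on immobilised domain.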